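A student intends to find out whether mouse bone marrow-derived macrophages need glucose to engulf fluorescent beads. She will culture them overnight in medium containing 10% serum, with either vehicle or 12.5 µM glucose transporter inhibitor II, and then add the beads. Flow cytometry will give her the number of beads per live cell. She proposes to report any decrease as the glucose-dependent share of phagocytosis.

Bead counts arise from work that cells can power through both glycolysis and respiration. A drug that weakens either supply may lower the count, and the cytometer cannot tell which was affected.

**1. Why would a decrease be insufficient for her claim?**

Transporter inhibitors can disturb respiration too. In activated human CD4+ T cells assayed briefly without serum, inhibitor II raises oxygen consumption at 1 µM, reduces it from 12.5 µM and shuts down glycolysis at 25 µM. WZB117 reduces it even at 1 µM. Results vary by laboratory, and the effect is not established for macrophages, serum or overnight treatment, so she must check her own system.

**2. What should she measure?**

She should record baseline oxygen consumption (OCR) and extracellular acidification (ECAR) in flux medium that has 1 mM glutamine but lacks glucose, serum and bicarbonate. Separate wells then receive vehicle or 1, 5, 12.5, 25, 50 or 100 µM inhibitor and are followed for 24 minutes. Next comes glucose to 1 g/L, and finally 2-deoxyglucose to 4.5 g/L, which shows whether the acidification is glycolytic.

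She should repeat the comparison with her serum and overnight exposure. She also needs viability measurements, since there is some evidence, though little, of toxicity in prolonged culture.

**3. How should she decide whether to use the drug?**

The main test is whether OCR matches time-matched vehicle before glucose arrives, when blocked import cannot account for a difference. Afterwards OCR must be no lower than vehicle. Higher is acceptable, because glucose lowers OCR in the controls. The dose must also preserve viability and suppress most of the ECAR rise, since an untouched rise means glycolysis has not been tested. Passing leaves other off-target actions possible, and perhaps no dose will pass.

If one passes, she should use it. Otherwise she should seek independent evidence, starting by trying bead uptake with glucose withdrawn and then returned.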